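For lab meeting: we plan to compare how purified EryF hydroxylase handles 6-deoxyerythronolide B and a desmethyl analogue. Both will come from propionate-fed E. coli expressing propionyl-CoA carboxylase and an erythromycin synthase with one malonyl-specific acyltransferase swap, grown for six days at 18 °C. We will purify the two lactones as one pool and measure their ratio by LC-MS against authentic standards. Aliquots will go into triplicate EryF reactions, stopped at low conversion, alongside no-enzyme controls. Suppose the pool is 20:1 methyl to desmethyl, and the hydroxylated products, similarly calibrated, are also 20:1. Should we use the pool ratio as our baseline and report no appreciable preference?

With two substrates competing for one enzyme, we expect the initial product ratio to equal the substrate ratio multiplied by the ratio of their kcat/Km values. A 20:1 pool giving 20:1 products therefore implies a relative specificity near one, provided both ratios describe the reaction.

First we consider the source. Propionate and the carboxylase raise methylmalonyl-CoA supply, and an imperfectly selective swapped domain could then incorporate it. So much methyl product is surprising for a malonyl-specific swap, and six cold days of growth or selective losses in purification could further shape the mixture. However, we measure the pool after all of those steps, so they cannot bias our baseline. An acetate starter could give a different lactone with the desmethyl mass, but propionate feeding disfavors that route, and authentic standards let us assign peaks by retention as well as mass.

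Next we consider what accompanies the pool into the assay. A copurifying inhibitor or inefficient electron supply would ordinarily slow both reactions together, leaving their ratio unchanged. E. coli has no EryF to hydroxylate the lactones beforehand, and the no-enzyme controls would reveal carried-over products or background oxidation. Losing a methyl group or gaining a hydroxyl can change ionization, but both substrates and products are calibrated.

Could we be exhausting the scarce analogue while total conversion still looks low? If so, it would be enriched among the products. Matching ratios mean that both substrates underwent the same small fractional conversion. Nor does the twentyfold excess hide a preference by saturating EryF, since the competition relationship holds at saturation too.

We are left with little risk that the pool composition is masking selectivity. We should use the measured ratio as our baseline and report no appreciable preference under these conditions, expressed as relative kcat/Km with the uncertainty from our measurements.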